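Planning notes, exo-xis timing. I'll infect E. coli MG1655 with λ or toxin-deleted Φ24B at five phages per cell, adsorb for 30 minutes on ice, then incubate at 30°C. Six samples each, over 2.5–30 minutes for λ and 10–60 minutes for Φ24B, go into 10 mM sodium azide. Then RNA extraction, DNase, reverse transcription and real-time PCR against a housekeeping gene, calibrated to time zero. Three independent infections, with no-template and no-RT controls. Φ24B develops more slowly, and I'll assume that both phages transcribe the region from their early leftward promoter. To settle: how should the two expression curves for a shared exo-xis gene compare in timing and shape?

Let's draw time after warming along the bottom and transcript abundance up the side. Adsorption on ice roughly synchronises infection, with little transcription until the cells warm. The leftward promoter then fires, N accumulates, and antitermination carries polymerase into exo-xis. Later, Cro turns the promoter down, as does CI in cells heading for lysogeny. Because the RNA keeps decaying, we draw a lag, a rise and then a plateau or fall. With the same control logic and slower development, Φ24B gets a similar curve further to the right.

Could our sampling manufacture that difference? Azide poisons energy metabolism without stopping RNA synthesis and decay instantly, so the effective sampling time may slip. With prompt chilling, that should amount to roughly a few minutes at most, and it applies to both phages in the same host. It would need to differ substantially between them to reverse their order, which is unlikely.

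Next we look at the calibrator. At time zero there should be very little phage RNA, so small background differences can change the fold induction severalfold. The no-RT controls tell us whether residual phage DNA contributes. However, dividing a whole curve by one number changes its height without moving its peak or altering its shape. We can compare timing by scaling each curve to its own maximum.

So we expect λ to rise first, within roughly the first 5–15 minutes, and to crest or level off within its 30-minute window. Φ24B should show a longer lag and a later, probably broader maximum, plausibly around 30–60 minutes. Those times are rough, and six samples will only bracket each peak. If Φ24B is still high at 60 minutes, its decline may simply lie beyond our window. We plot both against actual minutes and expect broadly similar shapes with Φ24B delayed, without reading their relative heights as promoter strength.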